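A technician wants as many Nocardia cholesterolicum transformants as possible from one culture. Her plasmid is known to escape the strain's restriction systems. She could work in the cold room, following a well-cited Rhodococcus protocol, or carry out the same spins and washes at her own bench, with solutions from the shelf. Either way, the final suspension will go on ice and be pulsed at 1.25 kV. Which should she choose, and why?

Model answer: Destruction of incoming DNA is the first thought with an actinomycete, but her plasmid avoids restriction.

The choice turns on whether a condition that suits one organism keeps a different one dispersed. A protocol's reputation says little about that. Where cells bunch together before electroporation, many are probably hidden from the DNA and unevenly exposed to the field, however carefully the remaining steps are done.

The two options differ in wash temperature, and the one that looks more careful is the riskier. The cold room could cost her most of her transformants, while its trusted protocol would lead her to blame the strain.

She should work at her bench. The direction of the effect can't be deduced from principle, but N. cholesterolicum can clump heavily in ice-cold washes, and it clumps less and transforms much better after room-temperature washes. Support comes from one strain and doesn't prove that clumping is responsible. She should harvest the uniced culture at 15 °C, then wash three times with deionized water and once with 10% glycerol from the shelf, spinning for 10 minutes at 2,400 × g. She should confirm that each pellet resuspends smoothly, and keep the ice for the finished cells.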